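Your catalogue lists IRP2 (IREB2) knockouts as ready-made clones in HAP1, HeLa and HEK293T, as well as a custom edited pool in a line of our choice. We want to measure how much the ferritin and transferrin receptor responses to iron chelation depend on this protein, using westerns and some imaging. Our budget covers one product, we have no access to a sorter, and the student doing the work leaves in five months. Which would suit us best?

I would choose the ready-made HeLa clone. HeLa cells respond well to iron chelation, and they are flat and adherent enough for easy imaging. HAP1 cells are small and tend to become diploid, while HEK293T cells detach readily during staining. A custom pool only makes sense if you need a particular cell type, since production uses up the student's time and residual unedited cells would blur the result.

Before ordering, confirm that matched parental cells are included, and ask us to check that they express both IRP2 and its paralogue IRP1. They very likely do, but stocks can differ, and missing IRP1 could exaggerate the dependence on IRP2. Start with 100 µM deferoxamine for 16 to 24 hours, alongside untreated cells and an iron-loaded control given about 100 µg/mL ferric ammonium citrate. Blot for IRP2, ferritin heavy chain and transferrin receptor. In the parentals, chelation should lower ferritin and raise the receptor. Verify the knockout in chelated samples, where IRP2 is most abundant, and preload with iron if basal ferritin is too faint to show a fall.

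Blot IRP1 in both lines too, in case its level has shifted in the clone. It may sustain part of the response, which you can test with siRNA against ACO1. Because you will have only one clone, confirm the main result by re-expressing IRP2 or knocking it down in the parentals. Neither needs a sorter.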